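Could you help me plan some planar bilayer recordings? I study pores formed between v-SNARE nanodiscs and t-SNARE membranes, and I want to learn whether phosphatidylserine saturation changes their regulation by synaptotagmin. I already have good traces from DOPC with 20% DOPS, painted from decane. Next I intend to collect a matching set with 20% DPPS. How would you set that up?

The detail that matters is DPPS, which is too insoluble in decane for your painting solution. Warming or premixing in chloroform cannot be trusted to keep it dissolved, and an unsaturated substitute would erase your variable. Put the lipid in place first and bring in the solvent afterward.

1. Suspend your lipids in pure water at 30 mM total, and combine 5 µL with 1 µL of t-SNARE liposomes.
2. Lay the cup horizontally and dry this over the aperture under vacuum for an hour.
3. Mount it promptly, add trans buffer and press the top until a little liquid unplugs the hole.
4. Add cis buffer, then close the opening with a brush carrying only decane.
5. Exchange the cis solution, check thinning by capacitance and add nanodiscs once the baseline is quiet.

Repeat your DOPS set this way too, or preparation will be confounded with saturation. DPPS incorporation has only been inferred from function, so check that calcium prolongs openings with synaptotagmin-7, but not synaptotagmin-1, in your DPPS membranes.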